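Assays on filter paper are meant to show how well a sugar-chain-splicing enzyme works on cellulose. It can look misleadingly feeble, probably because it sticks to the fibres and reaches few chains. The general point is that a solid brought in for one job may also trap dissolved material.

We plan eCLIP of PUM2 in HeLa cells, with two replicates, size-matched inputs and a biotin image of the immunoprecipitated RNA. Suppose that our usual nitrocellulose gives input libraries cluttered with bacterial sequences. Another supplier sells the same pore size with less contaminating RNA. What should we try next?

A solid is being chosen for what it releases, with no thought for what it keeps, although extensive surfaces can catch unintended molecules.

| Enzyme assay | eCLIP |
|---|---|
| Paper | Nitrocellulose |
| Stranded enzyme | Non-crosslinked RNA |
| Activity reads low | Crosslinked RNA reads high |

A brighter image on the new product could thus be mistaken for better recovery. The match is only a pattern, since the membrane's mechanism is unknown.

Nitrocellulose retains non-crosslinked RNA to a product-dependent degree, typically about 8% of the signal, and a cleaner product can retain more. Split matched crosslinked and non-crosslinked samples across both membranes, and investigate signal ratios below about five. Look separately for foreign reads in the inputs. Visible background usually affects enrichment little, so before rejecting either product, make libraries on both and see whether their enrichments over input agree as well as replicates do.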